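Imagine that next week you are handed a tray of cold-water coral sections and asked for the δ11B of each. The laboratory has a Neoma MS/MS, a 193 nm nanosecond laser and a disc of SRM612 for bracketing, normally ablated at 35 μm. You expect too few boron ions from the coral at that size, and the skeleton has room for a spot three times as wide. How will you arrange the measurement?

Give the glass the same beam as the coral, within 10 μm, and the same laser settings. If you widen only the coral beam on this system, δ11B rises. You may have learned from a plasma-loading model, or from working on a Neptune, that it should fall, but here that would mislead you.

So gain your signal by enlarging both together. Try 50 μm, at about 4.5 J/cm² and 12 Hz, and move both to 80 μm if necessary. Once 11B reaches around 40 mV, you can typically reproduce the result to better than 1‰.

Units and tuning can differ, so check yours. Leave the glass beam fixed, and run a homogeneous, boron-rich carbonate standard at half, equal and double its area, in interleaved triplicates. Judge every size against the accepted value, because using the matched result as your zero would guarantee that it passed. If your corals ablate very fast, include a standard that does too.

When the matched beams return the accepted value, lock those settings and measure the tray.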